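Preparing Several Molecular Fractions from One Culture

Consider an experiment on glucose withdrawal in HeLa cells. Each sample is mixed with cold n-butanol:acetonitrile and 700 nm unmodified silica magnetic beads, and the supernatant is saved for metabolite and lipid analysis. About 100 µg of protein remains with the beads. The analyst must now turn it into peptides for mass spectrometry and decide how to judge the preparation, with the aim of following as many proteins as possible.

The significant detail is that the protein is aggregated on silica and has never been redissolved. Standard trypsin overnight at room temperature serves dissolved protein well, but here a heat-stable rapid trypsin protocol yields roughly 25–30% more protein identifications. Heat may make the aggregates accessible, though this remains conjecture. The advantage belongs to the enzyme, dose, buffer and temperature together, and does not imply that long incubation is itself harmful.

The beads are taken up in 100 µL of rapid digestion buffer with 5 mM TCEP and 20 mM chloroacetamide. They are shaken at 60 °C and 1,000 rpm with rapid trypsin, either at 1:10 enzyme:protein for 40 minutes or at 1:25 for 60. The separated supernatant receives 50 µL of 2.5% trifluoroacetic acid and is desalted.

Missed cleavages are a poor guide to this choice. Because they characterize recovered peptides alone, they can favor the overnight digest despite its shorter protein list. As the evidence is slim, analysts should compare identifications, coverage and reproducibility across about four equal-input preparations per condition.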